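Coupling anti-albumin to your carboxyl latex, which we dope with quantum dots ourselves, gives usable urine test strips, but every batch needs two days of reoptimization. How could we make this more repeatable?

The likeliest cause is that doping leaves a different surface each time, so I'd dope one large lot, clean it consistently and couple from aliquots. Store it dark at 4 °C, never frozen. Then tighten these points, in order:

- Residual solvent, surfactant and dot ligands interfere with coupling. Oleate-capped dots can also collect at the surface and probably block carboxyls. Fix the dot dose, swelling time, temperature and solvent fraction, and use an identical wash sequence.
- Variable bead recovery changes your reagent ratios. Measure solids after washing and dose by mass, since fluorescence depends on loading.
- EDC deteriorates with moisture. Use dry single-use portions, starting with 1 mg/mL beads, 1 mM EDC and 2.5 mM sulfo-NHS in 50 mM MES, pH 6, for 20 minutes. Wash and add antibody immediately.
- Antibody preparations vary. Reserve one lot free of Tris and BSA, titrate once on doped beads over 25 to 100 µg per mg, and couple for two hours. If your strip is competitive, choose by cutoff, because excess antibody costs sensitivity.

To locate the variation, couple two doped lots and our undoped latex in duplicate on two days, using one strip lot. Differences between doped lots implicate doping, while shared daily shifts implicate coupling. DLS against the undoped control shows whether doping promotes aggregation.

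If doping is implicated, measure each lot's coupling capacity, since carboxyl titration and our undoped specification can both overstate it. Couple the cleavable reporter N-APPA, wash, cleave with TCEP and read the supernatant at 343 nm, comparing with undoped latex and a good lot.

If variation persists, blend passing batches and adjust only the conjugate amount per strip against zero, cutoff and high albumin standards.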